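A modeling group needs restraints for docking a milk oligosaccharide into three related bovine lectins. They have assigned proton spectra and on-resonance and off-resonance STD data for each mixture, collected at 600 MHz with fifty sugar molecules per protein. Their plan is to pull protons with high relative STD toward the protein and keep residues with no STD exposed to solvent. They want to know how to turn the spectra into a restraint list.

The right restraints follow from how the signal arises. Saturation passes from protein to bound sugar, which dissociates and is observed in solution. We measure STD = (I_off − I_on)/I_off, so a proton needs an observable line before it can report a contact.

Binding also shifts its frequency. In fast exchange, this adds a linewidth of roughly pΔω²/(πk), where p is the bound ligand fraction, Δω is the shift in radians per second, and k is the exchange rate.

For illustration, take p = 0.02, a 1 ppm shift at 600 MHz, and k = 10,000 per second. Then Δω is about 3,800 radians per second, and the added width is about 9 Hz. A 0.1 ppm shift adds only about 0.1 Hz. Protons stacked against aromatic side chains can thus sink into the noise while their neighbors remain sharp. Normalization promotes those neighbors, and the planned restraints could push a central contact into solvent.

The procedure for each lectin follows from this.

1. Obtain the starting widths from free sugar at identical field, temperature and buffer. Lines already broad are undetermined.
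2. Before selecting protons, check every assigned width and height against the mixture's off-resonance spectrum. Examine unfiltered data too, since relaxation filters suppress wide lines.
3. Without marked selective broadening, normalize STD to the strongest proton and derive restraints normally. Initial slopes lessen longitudinal relaxation bias but cannot recover absent lines.
4. With severe, selective, protein-induced broadening, calculate no percentages. List broadened protons as probable participants with unmeasurable STD, and list STD-positive survivors separately.
5. Give both groups loose, ambiguous restraints, allowing alternative registers or domains. Only sharp, STD-negative residues count as having no detected contact.
6. Compare lectins numerically only where both passed step 2, and otherwise qualitatively.

Because width depends on Δω and k, it supplies neither distance nor affinity. Uniform widening locates nothing. The exchange explanation is an inference with limited direct evidence, so test whether a competitor or extra ligand narrows the lines, and whether temperature or field changes them.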